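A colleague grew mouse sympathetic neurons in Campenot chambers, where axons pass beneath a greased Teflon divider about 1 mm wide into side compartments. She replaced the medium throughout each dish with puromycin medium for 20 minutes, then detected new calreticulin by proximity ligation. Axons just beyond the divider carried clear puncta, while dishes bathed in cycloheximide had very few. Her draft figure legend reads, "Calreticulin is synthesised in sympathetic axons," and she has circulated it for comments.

For now, the legend should say that newly synthesised calreticulin was detected in axons and that its source is undetermined. The divider separates media, but cargo inside axons passes beneath it. Covering 1 mm in 20 minutes takes under 1 µm/s, within reach of fast transport. Dish-wide cycloheximide removes imported and local signal alike.

The essential repeat has puromycin in the side compartments only, giving axonal density A. The central cell bodies must stay virtually unlabelled. Sister dishes should receive puromycin only in the centre, with somatic puncta confirming uptake and axonal density S revealing crossover. Little is known about its size across proteins or devices, so she must measure it.

She should keep fluid lower wherever she treats, match pulses and fix at once. Axonal cycloheximide before axonal labelling supplies background B, and about 24 hours of axon-only siRNA checks specificity.

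Across independent cultures, she should compare puncta per tubulin-positive area at matched distances, without subtracting S. Her claim is supported if A exceeds B with blank cell bodies, especially if A also exceeds S.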